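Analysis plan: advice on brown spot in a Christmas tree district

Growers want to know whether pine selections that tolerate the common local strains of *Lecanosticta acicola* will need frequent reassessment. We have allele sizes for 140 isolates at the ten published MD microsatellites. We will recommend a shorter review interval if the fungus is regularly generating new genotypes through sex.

The recommendation will rest on eight markers. In the reference assembly, MD11 sits inside MD1 and MD6 overlaps MD10, leaving at most eight independent loci. Overlapping markers are inherited together, so using all ten could make a sexual population look clonal and wrongly favor infrequent reviews.

We will retain the more reliably scored member of each pair, redefine genotypes, and only then clone-correct. We will test the standardized index of association, r̄d, using poppr's `ia` with 999 permutations. Before advising growers, we will check that substituting the omitted partners gives the same conclusion.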